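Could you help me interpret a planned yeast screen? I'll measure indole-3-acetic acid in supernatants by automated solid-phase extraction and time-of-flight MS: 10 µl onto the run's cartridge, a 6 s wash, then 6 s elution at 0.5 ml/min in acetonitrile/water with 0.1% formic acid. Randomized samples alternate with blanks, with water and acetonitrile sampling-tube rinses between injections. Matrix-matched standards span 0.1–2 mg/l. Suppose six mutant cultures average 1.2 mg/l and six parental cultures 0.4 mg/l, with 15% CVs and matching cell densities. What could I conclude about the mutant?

The cartridge retains indole-3-acetic acid while salts wash away, then releases it into the spectrometer in one short pulse. Your elution uses 50 µl of solvent, and because the cartridge is reused, any residue could reach the next injection. However, the intervening blanks would both reveal and absorb carryover, and randomization spreads any remainder across both strains, tending to narrow the gap. Matrix-matched standards account for suppression by the medium, and both means lie well inside the calibrated range.

You could conclude that the mutant accumulates about three times as much extracellular indole-3-acetic acid as its parent under these conditions, an increase of 0.8 mg/l. With six cultures each and 15% CVs, that difference is roughly ten times its standard error, and the 95% interval for the ratio is roughly 2.5 to 3.6. Matching densities mean that the increase also holds per unit of biomass. Whether the mutant makes more, exports more or consumes less would be the question for your next experiment.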